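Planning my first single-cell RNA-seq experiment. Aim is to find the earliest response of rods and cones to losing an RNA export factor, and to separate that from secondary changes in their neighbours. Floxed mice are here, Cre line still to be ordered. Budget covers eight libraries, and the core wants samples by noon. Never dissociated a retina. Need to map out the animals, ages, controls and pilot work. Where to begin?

Begin with the Cre line, because it determines what you can call secondary. To cover rods and cones together, I'd order the 219-kb BAC-Crx-Cre and confirm the construct with the supplier. Avoid the 12-kb promoter Crx-Cre, which also recombines in RPE and parts of the brain, where losing RNA export could harm photoreceptors indirectly. Bipolar cells express Crx too, so they may be mutant with either line.

Crx drivers act embryonically. For later deletion, use Rho-iCre75 for rods, which starts around P7, and a separate cross such as HRGP-Cre for cones. An inducible driver is better if you need adult onset. Whichever you order, check its specificity with a reporter, especially in RPE and bipolar cells, and allow about six months for breeding.

Next, find the age by histology. Try E16, P0, P4 and P9 for BAC-Crx-Cre, or P10, P14, P18 and P25 for Rho-iCre75, with three mice per genotype. Stain for your protein, TUNEL and GFAP, and use oligo-dT FISH to look for nuclear RNA retention. Sequence at the first age with protein loss but no excess cell death or gliosis.

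I'd spend all eight libraries on one cross at that age, using four mutants and four sex-matched, Cre-positive controls without floxed alleles. Cones make up only about 3% of photoreceptors and are born before most rods, so their earliest response may need a separate collection, where bulk sequencing of sorted cells is economical. If the core can multiplex mice, add a later age to help order the changes.

While breeding, practise three times on spare mice of similar age. Start with papain at about 20 U/ml plus DNase for 10 to 20 minutes at 37°C, triturate gently, stop with ovomucoid and filter at 40 µm. Aim for over 85% viability and 8,000 to 10,000 captured cells per mouse. Use whole cells, since export failure could masquerade as upregulation in nuclei.

Collect two mutants and two controls on each of two mornings, starting at eight. If noon proves tight, ask about fixed-cell kits. Analyse by pseudobulk with the mouse as the replicate, and fix each animal's other eye to confirm deletion, because 3′ reads often miss the floxed exon.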